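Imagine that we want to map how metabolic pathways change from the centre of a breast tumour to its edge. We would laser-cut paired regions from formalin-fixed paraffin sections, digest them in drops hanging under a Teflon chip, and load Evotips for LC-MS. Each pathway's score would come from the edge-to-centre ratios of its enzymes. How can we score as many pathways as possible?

Work backwards from the score. Each ratio needs an enzyme measured in both regions. If detection were independent, with probability p in each, a pathway of n enzymes would supply np² ratios on average. In that simple model, reducing p by a tenth removes nearly a fifth of the ratios.

Detection in turn requires identified peptides. Counting only adsorption losses, we would add dodecyl maltoside (DDM). Yet its net effect in this preparation is negative: identifications peak at zero DDM and are already lower at 0.02%. The buffer also matters, since at 25 mM, triethylammonium bicarbonate (TEAB) provides roughly a quarter more peptides than ammonium bicarbonate.

It follows that we should decrosslink in 25 mM TEAB alone, for which 13 µL works, and digest with detergent-free trypsin/Lys-C.

Laboratories see differing effects of DDM, so verify the choice in a single batch, with at least five matched regions each at zero and 0.02%, searched by condition. Build the map without DDM unless it increases the count of pathway enzymes beyond replicate variation.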